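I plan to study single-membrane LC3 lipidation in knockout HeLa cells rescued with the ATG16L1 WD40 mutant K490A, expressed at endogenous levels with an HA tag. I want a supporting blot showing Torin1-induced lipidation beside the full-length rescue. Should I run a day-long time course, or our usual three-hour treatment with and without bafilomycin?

Overexpression can inhibit autophagy, but your endogenous levels dispose of that worry.

You are altering one part of a larger fold, and an incomplete fold can hamper the rest of a protein. In ATG16L1, deleting one repeat can abolish canonical lipidation and FIP200 binding, possibly through misfolding. Removing all seven can cause milder trouble, with hours of delay and reduced basal turnover. Reports are mixed, so check those effects if you ever use deletions.

Both problems arise in constructs with an altered number of repeats, however. K490A is a substitution that keeps all seven, and it spares Torin1-induced lipidation. Use your usual three-hour treatment. Normalise LC3-II to loading, subtract the value without bafilomycin from the value with it, and compare the two lines.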